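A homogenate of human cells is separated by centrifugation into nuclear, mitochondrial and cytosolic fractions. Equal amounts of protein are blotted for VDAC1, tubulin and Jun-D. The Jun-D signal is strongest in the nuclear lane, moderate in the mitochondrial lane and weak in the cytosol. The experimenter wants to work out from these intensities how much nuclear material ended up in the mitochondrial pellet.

A protein can reach that pellet in stray nuclear material or in the mitochondria themselves. Ignoring other carryover, its signal within the linear range is approximately

M = fN + (1 − f)R,

where f is the nuclear share of the loaded protein, and N and R are the signals from equal loads of pure nuclei and pure mitochondria.

The familiar estimate, f = M/N, requires R to be zero. That assumption is unsafe for Jun-D and c-Jun, since both are mitochondrial residents in some human cells, HepG2 among them. Even with perfect separation, M then equals R and the band remains. No established value of R exists to subtract, so this blot cannot determine f.

The solution is to choose a marker with negligible R, such as histone H3. Blot 15–20 µg of each fraction, equally loaded, and verify strong nuclear H3, which shows that N is large. Absent or barely visible mitochondrial H3 on a long exposure then implies that f is small. Provided VDAC1 is enriched and tubulin is faint, accept the fraction whatever its Jun-D signal.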